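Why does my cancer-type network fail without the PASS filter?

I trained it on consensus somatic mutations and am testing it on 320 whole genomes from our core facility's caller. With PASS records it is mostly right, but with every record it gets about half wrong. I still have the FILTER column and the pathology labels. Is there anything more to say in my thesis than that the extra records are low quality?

Best answer: Quite possibly. One systematic miscall may be responsible for most of your drop, even around four-fifths. Plot 96-class spectra for rejected, PASS and training mutations by cancer type. Look for a spike shared by unrelated cancers, and check whether it sits in homopolymers. Exclude only that class's rejected records, leave the other junk in, and rerun the same weights. Report (new accuracy − all-record accuracy)/(PASS accuracy − all-record accuracy). How often one class dominates isn't well established, so check yours on held-out genomes. Keep using PASS for actual predictions.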